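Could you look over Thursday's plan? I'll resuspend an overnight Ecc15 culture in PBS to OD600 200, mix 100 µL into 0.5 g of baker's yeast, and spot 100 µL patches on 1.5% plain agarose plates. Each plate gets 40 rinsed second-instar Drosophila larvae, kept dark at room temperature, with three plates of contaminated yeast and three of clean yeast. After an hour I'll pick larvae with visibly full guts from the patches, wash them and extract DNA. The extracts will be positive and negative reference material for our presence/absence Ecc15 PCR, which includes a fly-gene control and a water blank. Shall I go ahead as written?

An OD600 of 200 diluted about sixfold into yeast still gives a very dense inoculum, on the order of ten million bacteria per microlitre. Even a few nanolitres in a larval gut should supply ample PCR template. The mixture also makes enough for the three contaminated plates at one patch each.

Could the positive larvae turn out to contain nothing? Larvae can slow their feeding or leave food containing Ecc15, which would matter if you were measuring intake or sampling at random. You are selecting visibly fed animals from the patches after only an hour, and 120 larvae per condition leave room to discard wanderers. At this dose, even a brief meal should be enough.

Might the gut clear the bacteria before extraction? Immune killing could reduce a colony count, but PCR detects DNA from dead cells too. Larvae taken straight from the food, washed and extracted have little opportunity to empty their guts. For the same reason, it does not matter whether an infection becomes established.

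What if washing leaves bacteria on the cuticle? That would undermine a claim about gut colonization or internal load. For a presence/absence reference, however, Ecc15 DNA in a larval extract is a true positive wherever the cells were sitting.

Could the negatives mislead you? They feed on separate plates of clean yeast, so they supply the same background of fly, yeast and resident bacterial DNA. Carryover from such a dense culture is possible, but ordinary separate handling addresses it, and it would appear as a band in the negative extract on first use. The water blank would help distinguish that from contaminated PCR reagents, while the fly-gene control guards against a failed extraction passing as a negative.

Finally, an hour in the dark on moist agarose at room temperature poses no meaningful starvation or drying problem. The plan should produce the two kinds of extract you need, so go ahead on Thursday as written.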